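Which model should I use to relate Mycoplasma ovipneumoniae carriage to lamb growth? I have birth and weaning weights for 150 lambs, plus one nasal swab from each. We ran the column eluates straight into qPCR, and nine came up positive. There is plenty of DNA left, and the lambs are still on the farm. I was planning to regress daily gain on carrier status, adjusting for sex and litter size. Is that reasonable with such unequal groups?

Sheep nasal extracts can remain so inhibitory after column purification that infected animals read negative. Your comparison group may therefore be full of carriers, obscuring any growth effect.

Before modelling, rerun all 150 neat and at 1:10, counting specific amplification in either well. Positives could increase severalfold. That gain varies and is thinly documented, so compare dilution-only with neat-only detections.

Even then, nasal testing can miss most carriers. Define carriage using nasopharyngeal swabs, tested the same way, since they contain more target with less background DNA and inhibition. Otherwise, call your predictor detectable shedding.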